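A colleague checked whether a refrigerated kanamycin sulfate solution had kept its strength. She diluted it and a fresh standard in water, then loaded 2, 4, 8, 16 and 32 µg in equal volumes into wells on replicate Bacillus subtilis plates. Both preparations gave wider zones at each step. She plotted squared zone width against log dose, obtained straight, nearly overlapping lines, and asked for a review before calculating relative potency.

The standard analysis fits squared zone width to log dose, and its weakness is the assumption that more compound always clears more agar. That can fail for a hydrophobic peptide applied in organic solvent, whose zone may peak at a modest load and vanish at a heavy one. How often this happens is unknown, but such compounds warrant a screen spanning several orders of magnitude to find both limits of activity.

Here the compound is freely soluble kanamycin sulfate in water, and the zones widened throughout the series. There is no decline to map, so her analysis is appropriate.

She should measure width from the well edge to the zone edge, confirm that the lines are reasonably parallel, and fit width² = a + b × log10(dose) with a shared slope b. The potency of the stored solution relative to the fresh one is then 10^((a_stored − a_fresh)/b). She can report that ratio with its confidence interval, keeping her conclusions within the doses tested. No extra plates are needed.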